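How dead is something that is labelled dead? I have been reading about an adrenaline receptor with a mutation said to uncouple it from signalling. Overexpressed, it still gives a substantial calcium response, though little reaches the cell surface. Probably the pathway amplifies what little there is.

Then there is the mouse reporter assay in which heat and an inhibitor are meant to eliminate native phosphatases. Some unidentified kidney enzyme withstands both, and its activity can pass for reporter expression. Both times, the label promises more than the treatment delivers.

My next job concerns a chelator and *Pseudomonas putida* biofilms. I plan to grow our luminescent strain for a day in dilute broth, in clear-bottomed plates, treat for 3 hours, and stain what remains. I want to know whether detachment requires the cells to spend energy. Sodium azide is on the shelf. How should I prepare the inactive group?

"Inactive" is another label, and a fraction of normal activity may be enough for a large response. Azide corresponds to the mutation or the heating, and detachment to the signal that carries on. I could end up reporting passive detachment when the cells were doing the work. Unlike kidney background, this cannot be estimated from vehicle controls, because the response would appear only with the chelator. I need a separate measure of metabolism.

Established *Salmonella* biofilms in dilute broth take about 6% (w/v) azide for 2 hours to silence, far beyond preservative levels. I can only suspect the same of mine. I will try 0.5–10%, read light every 15 minutes overnight, and keep the lowest fully suppressing dose present during treatment. These amounts could kill, so I will weigh in the hood and rinse before any acid. In *Salmonella*, biomass stays put and dispersal recovers once azide is gone, so I will include azide-only and washout wells to check both.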